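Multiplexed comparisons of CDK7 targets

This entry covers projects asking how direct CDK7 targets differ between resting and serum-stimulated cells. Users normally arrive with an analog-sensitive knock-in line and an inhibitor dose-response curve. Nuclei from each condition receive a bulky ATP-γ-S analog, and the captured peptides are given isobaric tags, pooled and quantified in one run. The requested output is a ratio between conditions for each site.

Express extra analog-sensitive CDK7 in the knock-in before preparing any channel. A good dose-response curve does not establish adequate labeling, and reporter ions near background give meaningless ratios.

1. Introduce the tagged kinase and immunoblot both conditions. Levels should rise equally, or expression will confound the comparison.
2. Immunoprecipitate it and detect cyclin H and MAT1, because useful activity depends on assembly.
3. Label pilot nuclei, alkylate with p-nitrobenzyl mesylate, and probe for thiophosphate ester beside the unmodified knock-in. Demand a clear gain, since support for this remedy is limited and comes from CDK12.
4. Allocate at least two channels per condition, plus wild-type nuclei with analog and overexpressing nuclei with ATP. Reject irreproducible sites and those with real control signal, which indicates background.
5. Look for established targets, whose absence warns that coverage remains poor.
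6. Check hits by inhibitor phosphoproteomics at native expression and with purified enzyme, because abundant kinase can reach inappropriate proteins.

Lines that already label strongly and specifically, and yield established targets, need no added kinase.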